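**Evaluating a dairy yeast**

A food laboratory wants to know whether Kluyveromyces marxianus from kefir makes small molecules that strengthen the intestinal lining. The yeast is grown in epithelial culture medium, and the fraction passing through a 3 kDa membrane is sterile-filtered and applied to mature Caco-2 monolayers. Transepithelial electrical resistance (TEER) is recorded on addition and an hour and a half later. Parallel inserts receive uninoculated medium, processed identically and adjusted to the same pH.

Compare the change in resistance under the yeast fraction directly with the change under processed medium. Begin by confirming that the monolayers passed the usual quality threshold and were read at a constant temperature. Correct each reading for the empty insert and multiply by the growth area. Next, divide each monolayer's final TEER by its initial TEER, and divide the mean treated ratio by the mean control ratio. A result reproducibly greater than one across independent preparations indicates a tighter barrier to ions.

This conventional interpretation would fail if living yeast shared the chamber with the epithelium. For approximately six hours, their presence tends to elevate resistance even when junctions are opening, possibly through accumulation at the surface. Tracer passage must then serve as the principal measurement.

In the present example, however, no yeast cell can cross the membranes used to prepare the sample. TEER is therefore an appropriate endpoint, and the laboratory can report a confirmed increase as an effect of the low-molecular-weight fraction.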